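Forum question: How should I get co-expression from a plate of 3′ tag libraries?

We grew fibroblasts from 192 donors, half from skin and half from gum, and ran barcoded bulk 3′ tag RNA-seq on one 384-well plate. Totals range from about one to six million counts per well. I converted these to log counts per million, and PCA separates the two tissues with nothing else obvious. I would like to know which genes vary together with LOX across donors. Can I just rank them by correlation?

Best answer: First test whether each normalized gene still depends on library size. Counts per million assumes that doubling a well's total doubles every gene, but many genes respond more or less steeply. A log-log slope of b becomes b−1 after scaling. Two genes with leftover slopes of the same sign gain correlation, while opposite signs can conceal a real partnership. One plate and a tidy PCA do not exclude this.

Filter out barely detected genes and let L be the log of each well's raw total. Compute every normalized gene's Spearman correlation with L. Without dependence, about 95% should lie within ±2/√n, or ±0.14 for you. Look at both tails. Plot LOX and each candidate against L, however abundant they are, and compare their correlation with the partial correlation, (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)].

If dependence is negligible, go ahead and rank. Otherwise, apply RUV-III with pseudo-replicates to the log raw counts:

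1. Within each tissue, average the three largest libraries and, separately, the three smallest. These two pseudo-samples form a set. Each set needs a group of at least 12 samples from one plate.
2. Pick control genes that reflect the technical variation but little biology, starting with housekeeping genes.
3. Subtract each set's mean from its members. The top k right singular vectors of the resulting pseudo-sample-by-gene matrix are the rows of α.
4. Take the sample-by-gene log counts Y, their centred control columns Yc, and the control columns αc of α. Calculate W = Yc·αcᵀ(αc·αcᵀ)⁻¹.
5. Correlate genes in Y − Wα.

Use the smallest k that clears the dependence while keeping the tissue difference and known co-expression. Errors may be modest on a single plate, so compare your rankings before and after. Correction can also remove biology that tracks library size. Check cell composition separately, and confirm your favourite partners by qPCR.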